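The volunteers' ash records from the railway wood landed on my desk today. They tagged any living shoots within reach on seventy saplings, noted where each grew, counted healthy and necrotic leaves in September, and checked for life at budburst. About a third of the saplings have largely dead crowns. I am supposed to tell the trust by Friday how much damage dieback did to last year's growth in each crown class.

A quick average could make the worst saplings look healthy. Their reachable growth is probably vigorous collar sprouts, which can escape much of the necrosis and death that branch shoots suffer.

I'll separate shoots carrying over 20 leaves, checking that cutoff by plotting both outcomes against leaf count and origin within plots. For each crown class, I'll give ordinary shoots as the headline, vigorous shoots beside them, and the pooled figure only as a sensitivity check. Evidence for this sprout advantage is slim, so I won't promise the trust any recovery.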